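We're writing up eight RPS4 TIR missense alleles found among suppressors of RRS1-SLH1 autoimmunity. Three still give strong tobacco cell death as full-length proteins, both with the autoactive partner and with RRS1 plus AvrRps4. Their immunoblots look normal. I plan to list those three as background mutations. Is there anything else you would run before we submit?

Yes, express all eight as GFP-tagged fragments covering residues 1–250, without RRS1 or effector. The overexpressed pair can hide TIR damage whichever trigger you use. Include wild-type fragment and free GFP on each tobacco leaf, harvest for blots before collapse, and assess death at roughly three days. With accumulation normal, a repeatable reduction in either format makes an allele impaired. If any of your three fails here, report a TIR signaling defect that your full-length assay missed. Fragments might also flag tolerated changes, so confirm by crosses before claiming it causes suppression.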